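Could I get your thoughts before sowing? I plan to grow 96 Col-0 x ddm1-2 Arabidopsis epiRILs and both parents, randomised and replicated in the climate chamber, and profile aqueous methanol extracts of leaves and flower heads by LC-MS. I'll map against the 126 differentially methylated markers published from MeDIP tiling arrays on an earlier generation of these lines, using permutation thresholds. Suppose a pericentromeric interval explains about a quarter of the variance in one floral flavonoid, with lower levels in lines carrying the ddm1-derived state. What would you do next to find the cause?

The strength of the signal sets the starting point. Because these epiRILs derive from a backcross to Col-0, roughly 24 of the 96 should carry the ddm1-derived state at a typical marker. A quarter of the variance then corresponds to a difference of a little over one standard deviation and a LOD near 6, against a single-trait threshold of roughly 2.5 to 3. That is credible, although selection from many metabolites probably inflates the effect.

The markers come from an earlier generation, and some hypomethylated regions regain methylation. However, these markers were chosen for stable inheritance. Even 5% of lines being misclassified would only reduce the explained variance by roughly a quarter, weakening a true peak without creating a false one. The published map is adequate.

Resolution is more limiting. A population this size gives an interval of roughly 10 to 20 cM, which near a centromere can cover many megabases and hundreds of genes and transposons. At roughly 0.5 cM per megabase, 1,000 additional meioses would give only about five crossovers per megabase, with almost none in the core. The peak marker therefore tags a whole ddm1-derived segment, including any founder transposon insertion or other DNA variant. Methylation differences should greatly outnumber these variants, but linkage cannot separate them.

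Sowing can go ahead, with flower tissue and seed saved from the profiled generation. The likeliest cause is an inherited methylation loss that changes expression of a nearby gene, or acts on a distant one through small RNAs. First confirm the flavonoid's identity by MS/MS, and use related compounds to locate the affected pathway step. Then compare floral RNA, small RNAs and bisulfite methylation in roughly six to ten lines of each state, favouring existing recombinants, and use long reads to look for shared sequence changes. Prioritise regions where methylation, expression and flavonoid level track together, especially in lines that have reverted locally. Finally, test the gene by knockout or complementation, and test the epigenetic cause by targeted demethylation in Col-0 or remethylation in a low-flavonoid line.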